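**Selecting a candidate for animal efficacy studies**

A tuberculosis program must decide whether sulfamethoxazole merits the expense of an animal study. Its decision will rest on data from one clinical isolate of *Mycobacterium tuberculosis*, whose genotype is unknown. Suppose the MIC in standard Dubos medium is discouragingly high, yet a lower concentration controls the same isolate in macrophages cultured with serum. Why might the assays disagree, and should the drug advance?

One possibility should be tested before funds are committed. In strains with a defective B12-dependent methionine synthase, MetH, vitamin B12 greatly heightens sulfamethoxazole susceptibility. Standard Dubos lacks B12 and can leave unseen a weakness that shows in macrophages. If this isolate is such a strain, the broth understates the drug's effect on it, while the macrophage result may overstate the effect on tuberculosis generally.

Sensitization depends on both the MetH defect and B12 uptake. The favored explanation, still unproven, is that the vitamin shuts down the backup enzyme MetE and strands folate in its methylated form. Methionine shortage is another candidate, though added methionine gives partial reversal at best.

First, pair the isolate with a MetH-intact strain, ideally a closely matched one such as a complemented derivative. Prepare drug dilutions for each in plain Dubos, in Dubos with 0.25–1 µM B12, and in the B12 medium with 1 mM methionine. Dispense 10,000 cells per well, incubate for seven days at 37°C, and measure viability with MTT. The vitamin may restrict growth by itself, so a condition counts only when its drug-free wells grow.

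Next, compare the MICs. If they are unchanged, try 0.3 mM B12, as the concentration representing intracellular exposure is unsettled. If that also does nothing, retain plain medium and seek another cause for the disagreement. If B12 produces at least a fourfold reduction, enter both MICs in the candidate's record and sequence metH. Complete reversal by methionine suggests methionine limitation, whereas incomplete reversal leaves the mechanism open.

Finally, confirm any shift with both strains in macrophages. A suitable assay uses J774A.1 cells in 10% fetal bovine serum and compares colony counts at 0 and 72 hours, with and without 40 µg/mL drug.

The original MIC alone is no reason for rejection. Advance sulfamethoxazole as a general tuberculosis candidate only if it also works against MetH-intact strains.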